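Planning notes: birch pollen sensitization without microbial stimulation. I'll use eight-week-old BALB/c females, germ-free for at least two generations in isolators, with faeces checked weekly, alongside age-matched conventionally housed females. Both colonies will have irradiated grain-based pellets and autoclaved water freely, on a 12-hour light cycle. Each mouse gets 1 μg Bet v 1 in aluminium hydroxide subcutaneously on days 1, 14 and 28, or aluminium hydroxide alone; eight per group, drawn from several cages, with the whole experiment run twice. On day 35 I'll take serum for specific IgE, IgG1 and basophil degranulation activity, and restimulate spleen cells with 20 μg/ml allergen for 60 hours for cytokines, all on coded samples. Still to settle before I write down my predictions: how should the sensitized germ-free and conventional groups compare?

If I follow the response from its source, Bet v 1 leaves the alum depot in dendritic cells, primes Th2 cells and drives switching to IgG1 and IgE. Alum needs no live microbes for this, so both colonies should become sensitized. Microbial signals normally restrain that pathway, which suggests stronger responses in germ-free mice.

But that prediction needs those signals to be absent, so I have to follow the feed too. Grain carries bacteria, and irradiation kills them while leaving much of their endotoxin and cell-wall material. My faecal checks establish sterility and cannot measure this stimulation. Is the dose large enough? Each mouse eats roughly 3 to 4 g daily, and grain-based chows can differ tenfold or more in endotoxin, plausibly delivering micrograms a day. That adds little to a conventional gut, but it is the main microbial exposure of a germ-free mouse, continuing through development and across generations. Sharing the chow therefore does not cancel its effect. A residue-rich feed could restore enough restraint to shrink or erase the difference.

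Further downstream, IgG1 can compete with IgE on an ELISA plate, and nonspecific IgE, often raised in germ-free mice, can compete for receptors in the basophil assay. Either could compress a difference, but IgE capture, serum dilutions and the independent spleen cytokines should keep them from deciding the interpretation.

My prediction must therefore be conditional on the chow. With low-residue feed, I expect germ-free mice to show higher specific IgE, degranulation activity, IL-4, IL-5 and IL-13, and probably IgG1. With residue-rich feed, I expect weaker sensitization, possibly no greater than in conventional mice. I cannot tell which applies without testing the lot for endotoxin and innate stimulatory activity. I will do that first and, ideally, rear both colonies on a verified low-endotoxin diet from the parental generation before calling this sensitization without microbial stimulation.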